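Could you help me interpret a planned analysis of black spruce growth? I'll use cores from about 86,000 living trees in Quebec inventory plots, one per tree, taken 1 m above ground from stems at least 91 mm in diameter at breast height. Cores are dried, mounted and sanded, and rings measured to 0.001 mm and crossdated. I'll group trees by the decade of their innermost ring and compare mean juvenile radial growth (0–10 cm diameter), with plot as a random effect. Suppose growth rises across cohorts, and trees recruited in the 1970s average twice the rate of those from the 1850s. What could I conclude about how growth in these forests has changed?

The difficulty is which trees from each cohort are available to core. A tree reaching coring height in 1975 and sampled in, say, 2010 needed about 45 mm of radius in 35 years, or roughly 1.3 mm a year. That is brisk for black spruce, so many of its contemporaries would still be too small to qualify. A tree from 1855 needed only about 0.3 mm a year. Your diameter threshold alone could therefore produce a twofold difference.

The old cohorts are filtered in the opposite direction. Fast-growing trees tend to die younger, and productive stands are harvested sooner, so survivors from the 1850s will disproportionately be slow starters on poor sites. Crossdating and a plot random effect cannot recover the missing trees.

You could conclude that the younger sampled trees grew faster as juveniles, but not that forest growth has doubled, or even increased. I would expect a strong rise with no real change at all. To test for change, simulate constant growth with realistic variation and growth-dependent mortality, apply your threshold and sampling dates, and see whether the observed trend exceeds the simulated one. Remeasured plots that include saplings and trees that later died would give firmer evidence.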